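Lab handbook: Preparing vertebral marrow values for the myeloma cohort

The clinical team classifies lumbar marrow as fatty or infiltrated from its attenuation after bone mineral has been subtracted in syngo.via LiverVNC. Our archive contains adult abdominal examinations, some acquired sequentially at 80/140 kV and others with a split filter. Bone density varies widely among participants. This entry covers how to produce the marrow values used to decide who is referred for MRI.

Referrals depend on complete calcium removal, because leftover mineral makes dense vertebrae look infiltrated. Complete these steps for each acquisition technique.

1. **Scan several calcium concentrations and a blank in a patient-sized phantom.** A ratio borrowed from the wrong size can cost tens of HU in sequential scans and a couple of hundred with a split filter.

2. **Regress low-energy HU on high-energy HU, and repeat at a second size.** The slope is the dual-energy ratio. It can increase with size in sequential scans and decrease in split-filter scans, so the direction of bias cannot be predicted until the trend is known.

3. **Enter the size-matched slope and disable the iodine beam-hardening correction.** This is the decisive step. The correction assumes a head-sized iodine ratio and shifts it further than calcium requires. Left on, it adjusts a body-sized slope for size a second time. The consequence follows from calculated/true concentration ≈ (R_true − 1)/(R_effective − 1), where R_effective is the shifted ratio. Sequential abdominal scans miss about a fifth of the calcium, which stays in the marrow image. In split-filter scans, R_effective apparently nears or passes one, and values can hit either end of the HU scale.

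4. **Select basis materials that match the background.** Use fat and resin for resin inserts, because the subtraction is measured from that baseline.

5. **Calibrate enhancement HU against concentration at each size.** Use the final settings, since the conversion depends on them.

6. **Subtract the blank's virtual non-contrast value from each insert's value.** Resin does not sit at zero HU. Lower the ratio if the differences rise with concentration, and raise it if they fall. More dose or iterative reconstruction will not cure either pattern.

7. **Release marrow values only once the differences are flat and near zero.** Support for this procedure is limited to one scanner and software version, so repeat the phantom checks after upgrades or a change to tin filtration.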